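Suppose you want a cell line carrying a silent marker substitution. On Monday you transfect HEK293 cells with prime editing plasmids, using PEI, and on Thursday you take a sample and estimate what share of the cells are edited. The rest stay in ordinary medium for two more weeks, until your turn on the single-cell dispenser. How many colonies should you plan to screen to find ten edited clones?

Divide ten by Thursday's fraction and you will probably screen too few. Even permanent, neutral edits lose ground after about 72 hours, likely because heavily transfected cells suffer most. Evidence is limited, so sample every three days and divide by the settled fraction. To exclude a growth cost, mix sorted, recovered edited cells equally with unedited ones and follow them for twelve days. For better odds, deliver more gently or integrate a selectable editor. Give that editor a CAG promoter rather than CMV, and if editing disappoints, check its expression before blaming your guide.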